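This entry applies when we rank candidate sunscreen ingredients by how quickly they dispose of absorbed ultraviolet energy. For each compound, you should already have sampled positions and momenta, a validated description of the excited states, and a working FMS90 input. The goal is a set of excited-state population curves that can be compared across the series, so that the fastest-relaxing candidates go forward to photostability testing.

Set omax between 0.4 and 0.6 for every compound, and do not raise it in pursuit of a larger basis.

1. Start at 0.5. A new function needs a parent overlap above omax when spawned, but overlaps below omax with existing functions once back-propagated. Settings near 0.9 or 0.1 can thus block useful spawns and make a good candidate look sluggish.
2. Repeat the same initial conditions at 0.4 and 0.6, because the range is empirical and has had limited testing. If the curves disagree, count accepted spawns and find which test refused the rest. Norm and energy conservation will not expose missing functions.
3. Plot coupling magnitudes from a few low-threshold pilots, and place csthresh at the onset of the peaks. Spend most of your tuning effort here, since this setting can shift populations far more than omax does.
4. Hold poptospawn at 0.01 or less, because values above about 0.1 can strand excited population.
5. Retain the standard optimized Gaussian widths, since altering them also changes the decay and could distort the ranking.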